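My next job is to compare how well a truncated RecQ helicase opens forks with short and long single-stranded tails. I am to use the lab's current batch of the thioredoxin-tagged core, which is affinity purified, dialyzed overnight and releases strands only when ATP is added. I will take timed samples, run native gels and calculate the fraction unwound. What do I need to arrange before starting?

A tagged core with just one night of dialysis makes me think of Wildcat Gp80. Its thioredoxin-tagged core can unwind without added ATP at that stage, and then requires ATP after further dialysis, perhaps because it brings nucleotide through the purification. If I were facing strand release in a reaction with no ATP, I would redialyze and retest before drawing conclusions.

But this batch releases strands only when ATP is supplied. Its no-ATP control already shows the dependence, so I have no unexplained activity to remove. More dialysis would cost time and protein without changing how I read the gels. The standard purification is enough.

I'll keep the enzyme, DNA and ATP concentrations the same for both forks and start each reaction with ATP. Each gel will have the usual no-enzyme, no-ATP and heated-substrate lanes. At each time point I'll divide the released-strand signal by the total lane signal, correct for free strand present at the start, and compare the early slopes. I'll go ahead with the batch as it is.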